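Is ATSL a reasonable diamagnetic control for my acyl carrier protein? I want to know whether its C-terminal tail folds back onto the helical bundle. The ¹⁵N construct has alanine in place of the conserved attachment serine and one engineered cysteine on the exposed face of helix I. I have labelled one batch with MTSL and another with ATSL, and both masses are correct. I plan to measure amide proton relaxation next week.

Yes, go ahead. ATSL becomes a concern when it rides on a flexible phosphopantetheine arm, where its slightly different head group can hold the arm in two long-lived states and double key peaks. There you would use the MTSL sample reduced with ascorbate. Your construct lacks the attachment serine, so it has no arm, and the label occupies an ordinary surface cysteine. Make the usual overlay with untagged protein to confirm single, minimally shifted peaks. Then measure both batches under matched conditions and take Γ₂ = R₂(MTSL) − R₂(ATSL).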